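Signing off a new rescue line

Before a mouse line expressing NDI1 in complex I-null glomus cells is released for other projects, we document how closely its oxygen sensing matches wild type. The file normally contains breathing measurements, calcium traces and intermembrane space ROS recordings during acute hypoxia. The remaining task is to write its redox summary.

1. Obtain matrix roGFP recordings first. NDI1 faces that side, and normal-looking intermembrane space traces can hide a changed source.

2. Calculate background-subtracted F400/F484 during hypoxia minus its resting value, because the sign distinguishes oxidation (positive) from the normal matrix decline.

3. Use NDI1-free wild types and knockouts as references, since the transgene can flip the sign even with complex I present.

4. Enter "rescued, with altered ROS location" if only NDI1 carriers show a reversible rise. Check every new line directly, as this effect is not widely confirmed.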